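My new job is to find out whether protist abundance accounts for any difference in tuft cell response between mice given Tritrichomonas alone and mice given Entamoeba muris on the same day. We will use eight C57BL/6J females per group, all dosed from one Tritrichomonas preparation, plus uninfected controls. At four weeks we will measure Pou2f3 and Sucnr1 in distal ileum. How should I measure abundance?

Unequal inocula would be most people's concern, but one preparation supplies both groups. What needs thought is that the population lives in one place, acts on another, and is most easily collected at a third. An exit sample reports departures, which needn't fall when the number of residents does. The reason is probably that organisms held in mucus contribute less to it.

Here the easy sample is feces and the reservoir is the cecum. If I used pellets, the co-infected mice could appear fully loaded while carrying fewer protists. I would then read their lower transcripts as altered metabolism or immune suppression, and chase a mechanism that might not be needed.

Cecal burden is what tracks these transcripts, and it can drop with no change in fecal copies. Sampling beside the tuft cells sounds better still, but qPCR on ileal contents often fails and is otherwise erratic. Cecal succinate won't substitute, since it can remain high when the response weakens.

So I'll take about 150 mg of cecal contents from each mouse, along with its feces and ileal tissue. I'll bead-beat before and after five minutes at 95°C, and quantify ribosomal DNA against amplicon standards diluted from 10⁷ copies. Then I'll plot expression against each burden separately. If both groups share one cecal line, I'll report that the weaker response was associated with lower cecal burden.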